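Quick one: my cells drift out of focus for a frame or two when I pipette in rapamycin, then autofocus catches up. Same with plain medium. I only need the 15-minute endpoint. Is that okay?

Yes, that's fine. Since plain medium does the same thing, the blur comes from the addition itself, usually a small mechanical or temperature disturbance. A frame or two lost at the start won't affect a 15-minute endpoint.

Take your baseline image before pipetting, count the 15 minutes from the addition, and check that the final image shows the same cells in the same focal plane. If your analysis runs through the whole movie, leave out the blurred frames so they don't upset tracking. A short z-stack at baseline and at the endpoint is cheap insurance if autofocus ever settles slightly off.

Should you later want the early kinetics, clamp the dish, leave the lid off beforehand, and gently add prewarmed rapamycin solution near the edge without touching the dish. For now, carry on as you are.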